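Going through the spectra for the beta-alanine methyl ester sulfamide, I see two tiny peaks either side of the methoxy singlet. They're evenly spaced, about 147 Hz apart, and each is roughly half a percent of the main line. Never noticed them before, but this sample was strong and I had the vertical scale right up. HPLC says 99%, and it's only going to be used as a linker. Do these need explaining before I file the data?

No, those are ordinary carbon-13 satellites, and you can file the data as they are. About 1.1% of the methoxy groups contain carbon-13, which splits their proton signal into a doublet, giving 0.55% on each side of the main line. Your 147 Hz spacing is just right for the one-bond C–H coupling in a methyl ester. They only showed up because the sample was strong and the scale was high.

Leave them out of the peak list. They also make a handy yardstick, since an impurity methyl singlet the same size as one satellite is present at about 0.5 mol%.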